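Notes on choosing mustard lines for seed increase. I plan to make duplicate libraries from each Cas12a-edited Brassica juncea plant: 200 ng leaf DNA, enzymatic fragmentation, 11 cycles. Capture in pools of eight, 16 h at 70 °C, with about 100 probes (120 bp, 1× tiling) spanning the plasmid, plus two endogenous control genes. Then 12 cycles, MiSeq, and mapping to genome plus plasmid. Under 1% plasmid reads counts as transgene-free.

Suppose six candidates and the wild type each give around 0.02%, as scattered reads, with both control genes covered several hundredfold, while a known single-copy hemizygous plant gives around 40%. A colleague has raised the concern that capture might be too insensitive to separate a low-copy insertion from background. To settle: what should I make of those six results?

Poor sensitivity would matter if a real insertion gave a signal close to background. The hemizygous single-copy plant tests this directly, since it carries the lowest dose an inherited insertion can have. It gives 40% against 0.02%, a roughly 2,000-fold separation, and any additional copies would only widen the gap.

A partial insertion would give less, but the probes span the plasmid, so even a few hundred retained bases should produce a pile of reads at one position in both duplicates, at a depth approaching that of the control genes. The candidates show only scattered reads. Their control genes are covered several hundredfold, so failed libraries or failed capture cannot explain the absence. The wild type gives the same 0.02%, which identifies that level as background, of the sort expected from index misassignment or slight carryover in pooled captures.

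The assay has ample sensitivity for this decision. All six are indistinguishable from wild type and about 50-fold below the cutoff. Score them as transgene-free and take them forward to seed increase.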